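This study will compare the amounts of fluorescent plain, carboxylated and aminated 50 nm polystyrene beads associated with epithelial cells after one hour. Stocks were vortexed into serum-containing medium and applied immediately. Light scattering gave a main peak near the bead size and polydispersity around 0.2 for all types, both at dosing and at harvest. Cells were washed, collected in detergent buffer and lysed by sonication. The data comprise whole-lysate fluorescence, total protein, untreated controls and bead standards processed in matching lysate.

The three groups will be compared directly. Sonication can confound such comparisons when it is applied to dosing suspensions, where it may aggregate aminated beads in serum-containing medium and alter what cells receive. Here it took place after exposure and washing, so it could not have affected delivery. No further preparation control is required.

Fluorescence from untreated cells will be subtracted from each sample. The corrected signal will be converted to bead mass using the standard curve for that bead type, since brightness may differ between products. Samples above the linear range will be diluted and read again. Bead mass will then be divided by total protein to give micrograms of beads per milligram of protein.

Replicate wells will be averaged within each independent experiment. Surfaces will be compared by analysis of variance with experiment as a blocking factor, followed by Tukey's pairwise comparisons. Differences will be reported with 95% confidence intervals. The outcome will be called cell-associated bead mass, because lysates include both internalised beads and those still attached to the membrane.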